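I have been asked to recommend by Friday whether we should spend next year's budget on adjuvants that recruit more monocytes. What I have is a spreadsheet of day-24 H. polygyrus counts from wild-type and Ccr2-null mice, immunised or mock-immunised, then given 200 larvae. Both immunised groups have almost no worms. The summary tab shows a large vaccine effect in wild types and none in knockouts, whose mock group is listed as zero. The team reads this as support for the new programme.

The whole recommendation rests on that zero, so I need the cage records first. Unimmunised Ccr2-null mice can bleed into the intestine and die on days 7–9, when larvae break out of the wall. If these animals never reached day 24, their burden is unavailable and the apparent interaction is meaningless.

In that case I'll tabulate survival by group, then estimate immunised knockout minus immunised wild-type burden with a confidence interval. Mock wild types will show whether the inoculum took. I'll express protection as 1 − (immunised mean / mock wild-type mean), labelling the borrowed denominator.

A tight interval around zero would mean clearance works without CCR2, leaving these data no argument for funding monocyte recruitment. Other macrophages could still matter. Any deaths would suggest a separate role in surviving infection, by an unknown mechanism.

Little is known about how losses vary between colonies. Before any repeat, I'd ask for a small knockout pilot with humane endpoints and close checks on days 6–10, then move vulnerable mice and matched comparators to day 5–6 sampling if needed.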